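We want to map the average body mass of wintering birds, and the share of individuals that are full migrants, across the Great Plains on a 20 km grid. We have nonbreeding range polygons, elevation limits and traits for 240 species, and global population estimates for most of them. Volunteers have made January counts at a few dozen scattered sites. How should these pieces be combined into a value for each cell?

Give each of the S species wintering in a cell, within its elevation limits, the weight 1/S. Mean log mass is then Σt/S, where t is each species' log mass, and the migrant share is the number of full migrant species divided by S.

To see why, suppose the cell holds n individuals of each species, with n varying among species. A ground count estimates

Σnt/Σn = Σt/S + Cov(n,t)/mean(n).

Ranges supply the first term. The second vanishes when abundance does not covary with the trait, however uneven the counts, and local abundance in winter birds can be nearly unrelated to mass.

Substituting w = population/range area adds Cov(w,t)/mean(w) instead. Because w is an average over the whole range, a locally scarce species can dominate the cell. You risk a large error to remove a small bias.

The evidence comes mainly from North American winter birds and imperfect counts. Regress mapped values on effort-corrected means from held-out January sites, report R² and slope, and adopt abundance weights only where they improve a metric. Expect flattened gradients either way.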